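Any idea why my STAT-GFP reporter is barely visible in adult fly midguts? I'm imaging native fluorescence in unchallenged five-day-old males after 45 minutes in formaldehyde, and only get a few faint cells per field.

My best bet is that the signal really is low. Young, unchallenged midguts have modest JAK-STAT activity, mostly in progenitors, and males have slower turnover than mated females. Your 45-minute fix probably dims the native GFP further, especially if the formaldehyde contains methanol. Also check whether you have the destabilised 10XSTAT92E reporter, which is much fainter than the stable version and usually needs antibody staining.

Next time, fix for 20 to 30 minutes in 4% methanol-free formaldehyde, stain with anti-GFP (typically 1:1000 overnight at 4°C) and mount in antifade. Process your males alongside mated females and a positive control, such as siblings fed Ecc15 or 25 µg/ml bleomycin in 5% sucrose for a day. Include flies without the reporter, since gut autofluorescence can pass for faint cells, and look at a few guts unfixed.

If live guts are clearly brighter than fixed ones before staining, fixation is the problem. If challenged guts light up while your males stay dim, the reporter works and you are seeing the true baseline. If even challenged, stained guts stay faint, check that your flies carry the reporter rather than just a balancer, then get a fresh stock.

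Look in the posterior midgut first, at the small basal cells, and set exposure on the challenged guts if you plan to compare levels.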